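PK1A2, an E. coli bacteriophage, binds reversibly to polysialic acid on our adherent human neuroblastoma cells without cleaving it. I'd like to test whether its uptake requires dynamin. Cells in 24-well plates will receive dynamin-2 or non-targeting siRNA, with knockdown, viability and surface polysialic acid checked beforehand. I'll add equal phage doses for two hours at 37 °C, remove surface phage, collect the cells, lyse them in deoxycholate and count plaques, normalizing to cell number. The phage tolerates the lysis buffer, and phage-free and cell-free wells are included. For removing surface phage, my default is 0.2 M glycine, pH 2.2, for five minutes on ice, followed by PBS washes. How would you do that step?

The removal step must eliminate surface phage while leaving internalized phage both inside the cells and infectious, because only infectious particles are counted.

Glycine at pH 2.2 should disrupt binding to polysialic acid, but it can also inactivate phage. That is harmless at the surface, provided the effect stays there. Five minutes on ice limits exposure without guaranteeing this: such strong acid can injure membranes and loosen neuroblastoma cells, risking loss or inactivation of internal phage. Dynamin depletion alters membrane traffic and adhesion, so the loss need not be equal between groups. Residual acid could also precipitate deoxycholate, although the PBS washes should prevent that.

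The existing controls do not settle the matter. Viability is checked before stripping, tolerance of lysis buffer says nothing about acid, and cell-free wells contain no internalized phage. A low count could therefore reflect either reduced uptake or damage during recovery.

The binding itself offers a gentler route. Because it is reversible and the phage does not cleave its receptor, excess free polysialic acid should capture dissociating phage and prevent rebinding at neutral pH. The large polyanion should not cross membranes, and cold suppresses further endocytosis. It could also compete with the bacterial capsule in the plaque assay, but washing before lysis and diluting before plating should leave very little. The remaining uncertainty is completeness, since multivalently bound phage may dissociate slowly.

Replace the glycine with excess free polysialic acid (colominic acid) in cold, neutral, isotonic buffer, starting at about 1 mg/mL for 30 minutes, followed by thorough PBS washes. For each siRNA, include wells given phage only on ice, and extend the competition until their counts are small relative to the 37 °C signal.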